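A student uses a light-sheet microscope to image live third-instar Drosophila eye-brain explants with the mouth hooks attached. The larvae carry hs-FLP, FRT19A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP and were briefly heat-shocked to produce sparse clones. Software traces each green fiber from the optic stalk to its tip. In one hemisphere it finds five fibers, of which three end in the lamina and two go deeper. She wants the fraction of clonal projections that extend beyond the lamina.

**Question 1. Is the answer two out of five?**

Probably not. Bolwig's nerve, the larval optic nerve, is expected to be green in this genotype despite Tub-Gal80, whatever microscope is used. It shares the stalk and passes the lamina, so the software would accept it as a deep projection. If the other four fibers prove clonal, the answer is one out of four.

**Question 2. How should she decide which traces to keep?**

She should extend each trace backward in a volume covering the whole disc, stalk and lobe. The nerve comes from near the mouth hooks, crosses the disc without a cell body there and ends in the larval optic neuropil. She should remove that trace first, then keep only fibers connected to green cell bodies in the disc.

**Question 3. What should an explant without clones look like?**

It should show one green bundle and yield zero accepted traces. The evidence for this pattern is limited and its cause is untested, so she should confirm it by imaging unshocked larvae of the full genotype.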